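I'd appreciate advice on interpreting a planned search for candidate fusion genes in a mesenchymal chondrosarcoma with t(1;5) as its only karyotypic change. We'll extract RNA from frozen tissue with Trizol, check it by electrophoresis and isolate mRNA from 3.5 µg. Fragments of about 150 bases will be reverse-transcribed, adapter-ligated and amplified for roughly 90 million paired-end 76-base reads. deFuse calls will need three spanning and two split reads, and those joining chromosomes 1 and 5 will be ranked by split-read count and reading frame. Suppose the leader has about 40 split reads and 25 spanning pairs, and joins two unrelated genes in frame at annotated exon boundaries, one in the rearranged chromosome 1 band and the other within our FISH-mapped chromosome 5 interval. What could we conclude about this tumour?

deFuse draws on two kinds of evidence. Spanning pairs place the two ends of a fragment in different genes, while split reads cross the junction and define it to the base. With 150-base fragments and 76-base reads, most of each fragment is sequenced, so it is reasonable for split reads to outnumber spanning pairs. A genomic translocation usually breaks within introns, and splicing then joins intact exons, giving just the kind of junction you describe.

Could library chimeras or misalignment produce the same picture? Chance ligation and template switching mostly give scattered junctions with one or a few reads each, and have no particular preference for splice sites. Misalignment mainly links paralogues, pseudogenes or shared repeats, whereas your partners are unrelated. An artefact would need to gather dozens of reads at an exact, in-frame exon junction and also happen to involve both regions already identified by karyotyping and FISH. Those observations are independent of the library, and your filter selected only the chromosomes, so the agreement in position is strong corroboration. An artefact is very unlikely.

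You could conclude with considerable confidence that this tumour expresses a fusion transcript created by its t(1;5), predicted to encode a chimeric protein. Because the translocation is the only visible karyotypic change, the fusion is also the leading candidate driver. That would be especially interesting if the reads show no HEY1–NCOA2, the usual fusion in mesenchymal chondrosarcoma, which you can look up in the unfiltered calls.

The normal next steps are RT-PCR and Sanger sequencing across the junction, which should confirm it, and working out which protein domains are retained and which partner supplies the promoter. Whether the fusion transforms cells, or recurs in other patients, would take functional work and more tumours to establish.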